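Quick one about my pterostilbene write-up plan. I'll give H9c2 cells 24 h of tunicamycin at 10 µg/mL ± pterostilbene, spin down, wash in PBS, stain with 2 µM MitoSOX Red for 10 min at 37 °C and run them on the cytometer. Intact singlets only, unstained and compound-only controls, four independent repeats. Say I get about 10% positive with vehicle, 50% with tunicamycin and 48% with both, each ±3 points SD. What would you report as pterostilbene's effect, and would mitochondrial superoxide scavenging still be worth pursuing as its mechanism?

MitoSOX Red is a cationic dye that accumulates in mitochondria and becomes fluorescent when oxidized, mainly by superoxide. The percentage positive tells you how many intact cells have crossed your fluorescence gate, so lowering mitochondrial oxidant levels should move cells back below it.

With a flat result, it's natural to ask whether the assay was too insensitive to see a change. Your own numbers would answer that. Tunicamycin takes the readout from 10% to 50%, a 40-point rise against an SD of 3, so the probe and cytometer respond well in these cells. At 50% you are also far from either floor or ceiling, with the gate running through the population where a shift should readily show. Halving the induced response would give about 30% positive, which you could hardly miss. Your unstained and compound-only controls cover background fluorescence.

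The difference you describe is 2 points. With four repeats per group, treated as unpaired, its standard error is about 2.1 points, and the 95% confidence interval runs roughly from a 7-point decrease to a 3-point increase. The best estimate is therefore that pterostilbene removes 5% of the tunicamycin-induced rise, which is indistinguishable from zero, and anything above roughly a fifth is unlikely.

I'd write: "Tunicamycin increased MitoSOX-positive cells from 10 ± 3% to 50 ± 3%. Pterostilbene did not detectably reduce this response (48 ± 3%; mean ± SD, n = 4)." Give the pterostilbene concentration and the confidence interval alongside it.

I wouldn't keep mitochondrial superoxide scavenging as the working mechanism at this dose and time point. If pterostilbene protects the cells under these conditions, it does so with the mitochondrial oxidant signal essentially unchanged, and your effort would be better spent on candidates such as unfolded protein response signalling or SIRT1.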